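A cell biologist would naturally assume that lipid which fails to pass between cells across a porous insert needs direct contact. Yet medium taken from the donors can deliver it, possibly because the insert's fine pores hold back large carriers.

Likewise, a reagent aimed at the inner face of a membrane transporter can seem only partly inhibitory. Too little enters the cell, and inhibition rises once detergent opens the membrane. Both readouts depend on delivery.

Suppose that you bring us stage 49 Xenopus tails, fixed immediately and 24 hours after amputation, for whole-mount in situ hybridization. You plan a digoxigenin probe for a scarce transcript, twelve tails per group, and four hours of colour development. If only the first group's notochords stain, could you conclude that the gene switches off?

Your groups differ in what reagents must cross, and an obstructed reagent makes its target look scarce. The probe corresponds to the lipid or inhibitor, and the covered notochord to the space behind the membrane. Amputation opens this poorly permeable rod, but epithelium seals it within a day, so steady expression can resemble a shutdown. You could not conclude that.

An insert can be left out, but your barrier must be loosened, so we advise calibrating on healed tails. Give them 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. Include sense controls and fresh cuts. This restores detection without guaranteeing equal access, so confirm any loss by hybridizing on sections.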